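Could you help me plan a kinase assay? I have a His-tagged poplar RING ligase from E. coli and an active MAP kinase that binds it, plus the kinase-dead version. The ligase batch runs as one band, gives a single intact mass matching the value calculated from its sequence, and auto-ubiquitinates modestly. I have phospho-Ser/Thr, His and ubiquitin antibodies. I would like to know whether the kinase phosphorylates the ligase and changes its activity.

You can use the ligase as it is. Protein from E. coli sometimes carries phosphate added by the host, which can hide a kinase's effect and calls for phosphatase treatment followed by rephosphorylation. Each phosphate would add about 80 Da, however, and your batch has only the calculated mass. It already provides an unmodified baseline, so run the ordinary comparison.

1. Dialyze that batch into 20 mM MOPS pH 7.5 and 1 mM DTT, with salt if it needs it to stay soluble. Keep it away from EDTA and heat, because the RING domain depends on bound zinc.
2. Set up ligase alone, ligase with active kinase, ligase with dead kinase, and active kinase alone.
3. Incubate for one hour at 30°C in 50 mM HEPES pH 7.9, 10 mM MgCl₂, 1 mM DTT and 0.2 mM ATP. These are starting conditions, with magnesium as the usual metal for a MAP kinase.
4. Blot part of each reaction and divide the ligase's phospho-signal by its His signal. Use the kinase-only lane to identify bands belonging to the kinase.
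5. Add E1, E2, ubiquitin and ATP to the remainder, keeping ligase amounts equal. Take several time points so that you compare ladders before they saturate.
6. Check whether the kinase itself gets ubiquitinated in the complete reaction, since that would add to the anti-ubiquitin ladder.

A phospho-signal that rises only with active kinase supports the ligase being a substrate in vitro. If the ladder also changes relative to the dead-kinase control, phosphorylation probably regulates activity. The modest activity you already see can be read as basal activity that needs no phosphate in this assay. Follow up a positive result by mapping and mutating the sites, and test regulation in poplar cells separately.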